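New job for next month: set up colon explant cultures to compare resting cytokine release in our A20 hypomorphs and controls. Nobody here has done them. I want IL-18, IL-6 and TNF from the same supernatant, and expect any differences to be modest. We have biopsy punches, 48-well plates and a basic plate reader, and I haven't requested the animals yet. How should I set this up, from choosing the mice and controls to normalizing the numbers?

I'd culture several punches per mouse overnight, piloting on two or three spare animals to check detectability.

1. Request 10 to 12 sex-matched, cohoused littermates per genotype, aged 8 to 12 weeks, and harvest both genotypes together.
2. Open the colon, wash well in cold PBS with antibiotics, and take six 3 mm punches from a fixed region.
3. Culture two per well in 400 µL RPMI with 5% FBS, penicillin/streptomycin and 50 µg/mL gentamicin for 18 hours at 37°C in 5% CO2. Include medium blanks.
4. Spin the supernatants and freeze three aliquots.
5. Run separate ELISAs. TNF may need a high-sensitivity kit, while IL-6 often needs diluting.
6. Normalize to tissue protein, rinsing off serum first, and average wells so each mouse counts once.

Check LDH in fresh supernatant too, since damaged epithelium leaks IL-18. Commensals induce colonic IL-18 in both genotypes and might hide a modest difference, so treat equal IL-18 release as inconclusive and save serum to measure it there too.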